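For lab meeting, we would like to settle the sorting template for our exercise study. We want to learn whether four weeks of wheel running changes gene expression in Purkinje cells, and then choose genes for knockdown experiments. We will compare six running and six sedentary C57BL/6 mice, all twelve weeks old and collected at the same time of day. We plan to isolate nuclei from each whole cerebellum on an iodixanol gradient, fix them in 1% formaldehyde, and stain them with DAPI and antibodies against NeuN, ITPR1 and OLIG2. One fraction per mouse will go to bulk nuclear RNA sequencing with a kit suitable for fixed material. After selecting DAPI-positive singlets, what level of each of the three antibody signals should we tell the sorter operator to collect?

The textbook template would be ITPR1-high, NeuN-negative and OLIG2-negative, since Purkinje cells are rich in ITPR1 and characteristically lack NeuN staining in sections. Each part has to hold for isolated, fixed nuclei, though.

ITPR1 is an endoplasmic reticulum protein, so it might seem likely to disappear during isolation. However, the outer nuclear membrane is continuous with that reticulum, and Purkinje nuclei should remain bright. Molecular layer interneurons or nuclei carrying debris may stain more weakly, which favors taking only the brightest distinct population. OLIG2 marks the oligodendrocyte lineage and is a reasonable exclusion in adults.

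NeuN is less secure. Looking negative in a section does not establish where a nucleus falls on a cytometer. Purkinje nuclei are large, and the sorter sums signal over the whole particle, so weak staining, nonspecific binding and fixation autofluorescence could place them well above glia, even near granule nuclei. Because Purkinje nuclei are rare, a NeuN-negative gate could discard most of them and enrich for glia carrying ITPR1-positive debris. You might still get good libraries, but choose knockdown targets from the wrong cells. Leaving NeuN open costs little, since the ITPR1 gate should already exclude most granule nuclei.

Tell the operator to collect the brightest distinct ITPR1 population, with OLIG2 low or negative relative to the clearly positive oligodendrocyte cluster, and any level of NeuN, recording that channel without gating on it. I expect a population of around one percent of singlets or less, with high scatter and possibly appreciable NeuN signal. I am fairly confident of the ITPR1 and OLIG2 settings, but unsure where NeuN will fall.

Before locking the template for all twelve mice, sort one spare cerebellum and confirm enrichment of Pcp2 and Calb1, with depletion of Gabra6 and Aqp4, against unsorted nuclei.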